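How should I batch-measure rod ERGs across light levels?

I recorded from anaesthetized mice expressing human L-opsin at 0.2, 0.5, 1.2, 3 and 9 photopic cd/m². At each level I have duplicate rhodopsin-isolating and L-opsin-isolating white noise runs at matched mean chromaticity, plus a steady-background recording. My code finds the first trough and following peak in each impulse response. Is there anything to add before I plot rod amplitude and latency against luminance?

Classify each waveform's polarity before your code measures anything. At roughly 2.5 to 10 cd/m², the rhodopsin response can look like a cone response turned over, rising near 15 ms and dipping near 40 ms, at nearly the L-opsin response's size. Your code would call that dip N1 and return believable but false rod values at 3 and 9 cd/m².

1. Cross-correlate against the modulated pigment's excitation, since an individual LED may run in counterphase. Process the steady-background recording identically to estimate noise.
2. For traces exceeding noise, calculate signed r against your dimmest rod response and against the negated L-opsin response at the same level. Squaring r would conceal the reversal.
3. Plot only levels with the rod pattern, a trough near 32 ms followed by a peak near 60 ms.
4. Present inverted traces separately, without flipping them or scoring them as zero.

Reversal alone doesn't prove bad calibration, and its mechanism is unsettled. Labs don't all find the same thing, so locate any transition yourself and compare duplicates there, where repeatability may collapse.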